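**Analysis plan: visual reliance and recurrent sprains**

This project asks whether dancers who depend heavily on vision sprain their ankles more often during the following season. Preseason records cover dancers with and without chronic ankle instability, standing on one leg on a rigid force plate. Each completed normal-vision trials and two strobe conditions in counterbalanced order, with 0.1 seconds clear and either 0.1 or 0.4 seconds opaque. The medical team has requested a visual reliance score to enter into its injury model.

We will calculate a separate score for each strobe condition, defined as 100 × (condition − baseline) / baseline, using total center-of-pressure velocity.

We will not score reliance as the increase between settings, because they are not successive doses. Occlusion, opaque / (clear + opaque), rises from 50% to 80%, while frequency, 1 / (clear + opaque), falls from 5 to 2 Hz. Healthy sway should already have leveled off at the first setting, and dancers with instability may sway less at the second. Subtraction could thus give strongly affected dancers zero or negative scores.

The 5 Hz score will be the primary predictor in a logistic model of subsequent sprain, adjusted for instability status. The 2 Hz score will be secondary. Better group separation at 5 Hz is only tentatively supported, so we will test the group-by-setting interaction two-sided, with setting categorical, before considering a pooled score.

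Before linking injury outcomes, we will examine raw velocities, order effects and retakes within each group.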